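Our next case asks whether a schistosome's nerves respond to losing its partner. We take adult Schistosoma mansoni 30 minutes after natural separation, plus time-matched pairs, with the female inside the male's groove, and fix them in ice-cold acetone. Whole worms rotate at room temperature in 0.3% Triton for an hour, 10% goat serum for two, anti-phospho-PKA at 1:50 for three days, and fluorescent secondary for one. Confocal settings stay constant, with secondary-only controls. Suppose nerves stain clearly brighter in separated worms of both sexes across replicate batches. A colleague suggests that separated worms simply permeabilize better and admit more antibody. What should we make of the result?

Picture what each worm goes through. A paired female lies sheltered in the groove, while her partner's back and flanks face the medium just as a single male's do. Cold acetone quickly stops signalling in both and extracts membrane lipids, so the phosphorylation state at 30 minutes should be largely preserved. The dead worms then tumble in detergent and spend three days in primary antibody, leaving little of any physiological permeability difference.

Physical shielding could still dim a female that stays enclosed, or the lining of the male's groove. To explain your whole result, though, it would also have to clearly dim the paired male's nerves, which antibody can reach through his exposed surface. That is unlikely after this treatment. Your secondary-only controls don't test access, but the increase in males argues strongly against your colleague's explanation.

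I would read this as increased neuronal phospho-PKA staining after separation, consistent with a PKA response in both sexes. Quantify matching structures at similar depths, giving most weight to the males' exposed nerves and treating the size of the female increase more cautiously. Because the worms separated naturally, the signalling could have begun before they parted, so describe it as associated with separation.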